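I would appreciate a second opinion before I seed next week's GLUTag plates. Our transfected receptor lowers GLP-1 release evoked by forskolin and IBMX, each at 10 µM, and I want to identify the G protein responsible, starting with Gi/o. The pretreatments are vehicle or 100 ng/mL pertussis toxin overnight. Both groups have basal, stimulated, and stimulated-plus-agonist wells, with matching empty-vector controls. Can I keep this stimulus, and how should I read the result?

Yes, keep it. Forskolin/IBMX becomes misleading in these cells when Gq is blocked with YM-254890, which depresses that response on its own and makes PMA the better stimulus. Your inhibitor is pertussis toxin, which spares forskolin/IBMX-evoked release, so proceed as designed. Add 1 µM somatostatin wells to show that the toxin relieves a known Gi/o-mediated inhibition. Within each pretreatment, calculate the agonist's percentage change from the stimulated wells, and compare across independent experiments. If the toxin weakens the inhibition, you have evidence for Gi/o involvement.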